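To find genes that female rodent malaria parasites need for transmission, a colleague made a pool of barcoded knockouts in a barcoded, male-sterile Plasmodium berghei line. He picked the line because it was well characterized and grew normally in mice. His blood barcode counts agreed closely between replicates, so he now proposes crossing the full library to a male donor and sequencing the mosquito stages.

Pilot the cross through to salivary glands first, preferably with Δhap2 as the female-only background. Clean blood counts cannot reveal whether a sterility mutation also acts after fertilization. In each replicate, divide background reads by background plus target reads for blood, oocysts and sporozoites. If every mutant carries exactly those two barcodes, the result should remain near 50%. Switch backgrounds if mosquito values fall or spread much more than blood values. Expect that trouble from Δmap2 crossed to Δnek4, although evidence is sparse and only his own pilot can show its size.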